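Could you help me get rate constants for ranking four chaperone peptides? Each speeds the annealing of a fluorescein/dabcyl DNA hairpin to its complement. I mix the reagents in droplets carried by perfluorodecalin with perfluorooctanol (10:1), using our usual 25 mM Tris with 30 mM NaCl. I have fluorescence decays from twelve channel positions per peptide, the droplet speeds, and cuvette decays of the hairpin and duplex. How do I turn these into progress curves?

Each of your decays pools photons from many droplets of the same age, so it reflects both the reaction and any effect of the oil-water interface. With your carrier, low salt can distort a hairpin's decay even when salt makes no difference in a cuvette. A fit to cuvette references could count that distortion as annealing and pass it into your ranking. I would plan on recording again at higher salt.

1. Put 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 in every aqueous inlet, so mixing cannot dilute the salt. Start with 1 µM hairpin. Predilute peptides and DNA before combining them to avoid aggregation.

2. Record hairpin and duplex in droplets and cuvettes, with and without each peptide. Aim for agreement within roughly 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime, with a shared-fit reduced chi-squared below 1.1.

3. Let that comparison decide the buffer, since 150 mM rests on one hairpin, dye pair and carrier. If the formats disagree, raise salt in both. Failing that, validate a better-passivating surfactant. Confirm that all four peptides still bind.

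4. Flow equilibrated samples and check that their decays stay constant along the channel.

5. Repeat the reactions, taking time as distance divided by measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response. Fix the validated references, each with amplitudes summing to one. This assumes the hairpin conformers interconvert much faster than they react.

6. If systematic residuals appear briefly, use F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across the series. Check longer stopped-flow traces, because a bright intermediate can pass for product.

The product fraction α against time gives the progress curve from which to fit each peptide's rate.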